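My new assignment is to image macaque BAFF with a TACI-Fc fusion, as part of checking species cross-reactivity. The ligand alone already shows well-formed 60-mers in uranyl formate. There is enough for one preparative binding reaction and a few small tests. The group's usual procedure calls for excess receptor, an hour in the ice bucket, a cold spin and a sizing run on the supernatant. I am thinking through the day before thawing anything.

The spin is where I could lose everything. Human BAFF 60-mer loaded with atacicept forms a heavy deposit on ice that resembles a crosslinked network, yet room temperature releases intact, decorated particles. I cannot assume the macaque protein matches, so I will cool and rewarm a few microliters of mixture.

If the haze comes and goes, the cold pellet is my product. I will redissolve it on the bench and use a room-temperature column, buffer and collector, holding on to the supernatant until a gel shows where the ligand went.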